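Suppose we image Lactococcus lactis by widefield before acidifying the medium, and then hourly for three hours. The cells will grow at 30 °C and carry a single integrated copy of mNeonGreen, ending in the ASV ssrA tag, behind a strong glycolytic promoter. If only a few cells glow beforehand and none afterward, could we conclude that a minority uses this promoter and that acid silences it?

Not from that alone, because you would be reading darkness as inactivity with a marker built to be destroyed. Destruction goes on during expression too, and how much signal survives can differ between hosts. When very little does, only the brightest cells clear the background.

Here a promoter active in every cell could look like a minority trait, and a small dip, even one from acid affecting fluorescence, could look like complete silencing.

The reason to suspect this comes from Streptococcus pyogenes. There, single-copy mNeonGreen with ASV is barely visible by widefield, and nobody knows why the loss is so severe. The supposedly stable LDD ending is better for imaging over hours, since cells remain visible yet dim by about half three hours after translation is blocked.

Lactococcus needs its own test. Integrate untagged, LDD and promoterless versions at your site, and image them beside ASV before and after acid. If the tag is hiding expression, most growing untagged cells should glow. Switch to LDD if it clearly exceeds the promoterless strain and a translation block shows enough decay within your three hours.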